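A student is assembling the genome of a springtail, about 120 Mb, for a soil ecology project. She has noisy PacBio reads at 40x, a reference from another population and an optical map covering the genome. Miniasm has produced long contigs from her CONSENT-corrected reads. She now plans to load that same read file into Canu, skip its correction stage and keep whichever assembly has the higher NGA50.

**Question 1. Which change to her plan matters most, and why?**

She should supply raw reads and let Canu correct them. Reads that suit miniasm can fail badly in Canu. On a genome this large, her shortcut risks an NGA50 around ten to thirty times smaller, with roughly a third of the sequence missing. If she has already run it and seen a collapse, she should return to raw reads before adjusting settings. Canu's stricter filters are a possible cause, but relaxing them is an untested remedy.

**Question 2. How should she choose her assembly?**

She needs three complete pipelines: full Canu, correction followed by miniasm, and miniasm on raw reads followed by polishing. The third matters because correction can also make miniasm assemblies more fragmented. All should use her real springtail reads, as a small genome can mask the damage and simulated reads can reverse the ranking. Support for these expectations is limited, so her own comparison decides, and Canu need not win.

Besides NGA50 and misassemblies, she should check whether total length and the sum of contigs longer than 50 kb approach 120 Mb. A large shortfall signals collapse. She should also assess base accuracy, because miniasm leaves read errors in place until polishing.

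**Question 3. How can she use the optical map?**

Starting with the miniasm contigs from corrected reads, she digests them computationally and places them on the map, accepting even low scores. Contigs are needed because individual reads contain too few cut sites. She numbers the map fragments in order, chromosome by chromosome, and labels each read with those spanned by its best contig alignment. Reads whose contig is unplaced stay unlabeled. After renumbering within chromosomes to remove unused labels, she runs Kermit, which discards overlaps between reads with no common or adjacent label. She turns label propagation off to avoid losing sequence. Any gain is likely to be modest and is uncertain with a real map, so she checks it against her unguided contigs.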